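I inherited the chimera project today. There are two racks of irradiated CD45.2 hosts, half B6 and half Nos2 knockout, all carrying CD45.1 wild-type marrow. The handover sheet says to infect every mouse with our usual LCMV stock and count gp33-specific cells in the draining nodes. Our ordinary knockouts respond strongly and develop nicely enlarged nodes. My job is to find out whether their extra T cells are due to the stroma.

If I infect every mouse, I lose the baseline that tells me whether these nodes collect lymphocytes properly. The enlarged nodes in ordinary knockouts are no guarantee, since iNOS deficiency combined with irradiation can impair trapping. Fewer precursors would arrive, and I could mistake a released brake for weak proliferation. The evidence is slim and the vascular explanation untested, but I can check directly.

I will leave some of each chimera type uninfected and run unirradiated B6 and knockout mice alongside, also split by infection. I will take identical nodes before effectors leave, piloting around day 4.

Before opening the gp33 results, I will divide each group's infected geometric mean cellularity by its uninfected value, then do the same for bystander lymphocytes. The group-by-infection interaction on log counts, with confidence intervals, will show how closely swelling agrees.

If it agrees and knockout hosts reproduce the intact knockouts' excess, I can argue for suppression by radioresistant cells. If only their nodes stay at resting size, I cannot settle the stromal question, and I will propose conditional deletion without irradiation.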